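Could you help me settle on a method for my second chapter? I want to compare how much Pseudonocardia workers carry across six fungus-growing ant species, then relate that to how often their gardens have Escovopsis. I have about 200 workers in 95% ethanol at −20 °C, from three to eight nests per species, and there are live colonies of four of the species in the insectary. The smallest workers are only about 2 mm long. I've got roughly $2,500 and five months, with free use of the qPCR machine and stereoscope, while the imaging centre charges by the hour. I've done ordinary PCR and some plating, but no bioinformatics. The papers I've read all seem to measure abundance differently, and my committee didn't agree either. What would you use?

I'd use Pseudonocardia qPCR on dissected chest (propleural) plates from individual workers. It suits preserved ants and needs no bioinformatics. Some attines carry nearly identical Pseudonocardia in the gut instead, so whole workers would confuse the two populations.

- Use workers preserved at field collection, since captive ants can acquire Pseudonocardia that wild ones lack.
- Photograph five or six workers per nest first, scoring white coverage and location and measuring head width to adjust for size. Match caste and age where possible.
- Practise dissection on your smallest insectary workers. Keep guts separately, testing one pool per nest.
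- Bead-beat, extract with a column kit and elute in 30–50 µL, including a blank per batch.
- Pilot published genus-specific primers on all six species, Sanger sequencing the products and testing a 1:10 dilution for inhibition. Include a known carrier, as some species' plates may be truly negative.
- Run triplicate 10 µL SYBR reactions against a synthetic standard curve, and report copies per worker for each tissue.

Allow roughly $2,100–2,500 including gut pools, with a month for the pilot and two for the samples.

If the primers prove unspecific, fall back on coverage scores, which are free but can't identify the bacteria. Plating is better for obtaining isolates, and a little SEM for confirming location.

Your tighter constraint is Escovopsis, which needs garden data, ideally from the same nests. If you can get fresh gardens, plate 30–50 pieces each on PDA with antibiotics and watch for two weeks. Insectary colonies won't represent field prevalence, so without field gardens or records, make abundance the chapter's main question. Treat nests as your replicates, and with only six species, keep the Escovopsis correlation exploratory.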